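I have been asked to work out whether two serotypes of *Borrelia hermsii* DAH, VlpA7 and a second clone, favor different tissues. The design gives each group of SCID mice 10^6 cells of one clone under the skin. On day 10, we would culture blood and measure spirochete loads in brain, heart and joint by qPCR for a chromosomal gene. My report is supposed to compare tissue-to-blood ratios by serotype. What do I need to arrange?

The comparison assumes that each mouse still carries only the serotype on its cage card. I cannot assume that. Gene conversion changes the expressed vmp gene without any antibody, and with VlpA7 at this dose, most day-10 cultures hold a variant as well. The founder stays because these mice have no adaptive response to eliminate it. My chromosomal qPCR would count both together. I should expect the second clone to be vulnerable too, and check it.

I will arrange a pilot with a few mice per clone.

1. I will save each inoculum and collect blood on days 3 and 10.
2. I will split every sample, extracting one portion immediately and the other after culture. This matters most, since my question concerns what lives in the animal.
3. I will amplify the expression locus, compare uncut and HindIII-cut products with the inoculum's, and inspect the sequence for double peaks.
4. I will run a defined mixture alongside to learn how small a minority I can see.

Should only day 10 be mixed, I will try sampling near day 3, provided tissue loads are measurable. A mixed inoculum would make recloning worth a try, while mixtures seen only after culture would send me toward shorter outgrowth. I will also type the tissue DNA, since blood need not represent an organ.

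Suppose I end up with mixed cultures and nothing else typed. I could safely write, "Loads are grouped by inoculated serotype, and terminal blood cultures contained additional variants." Writing "the bacteria switched in the mice" would go too far, as the variants could have been injected or have arisen in the tube. Nor could I claim that VlpA7 itself prefers an organ.

I will hold off booking the main experiment until the pilot typing gives me a defensible endpoint.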